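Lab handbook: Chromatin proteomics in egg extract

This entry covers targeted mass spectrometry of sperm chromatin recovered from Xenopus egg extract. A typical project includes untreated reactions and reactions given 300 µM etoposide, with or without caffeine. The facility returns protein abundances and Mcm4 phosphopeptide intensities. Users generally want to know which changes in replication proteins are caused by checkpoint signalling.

The usual practice is to pipette drug and sperm together, but this changes the nuclei being analysed. Etoposide locks topoisomerase II onto chromatin as it decondenses, leaving small nuclei with less Cdc7 whether or not the checkpoint operates. A spectrometer inherits this problem just as a blot does.

1. Incubate sperm at 23 °C for about 30 minutes, and see that nuclei have formed before dosing. Efficient Cdc7 recruitment probably depends on assembly and import.
2. Confirm checkpoint activation independently, because Mcm4 may stay fully phosphorylated when Cdc7 is plentiful.
3. Include doses at 0 and 15 minutes, and photograph the nuclei. Findings differ between labs and the timing evidence is qualitative, so your extract needs its own check.
4. Harvest at equal times after sperm addition, so that chromatin age is matched.
5. Assess the effect of 5 mM caffeine separately for Cdc7 abundance and Mcm4 phosphopeptides. Recovery of phosphorylation alone suggests that its fall needed both a Cdc7 shortage and checkpoint-driven phosphate removal, since the kinase is ordinarily in excess.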